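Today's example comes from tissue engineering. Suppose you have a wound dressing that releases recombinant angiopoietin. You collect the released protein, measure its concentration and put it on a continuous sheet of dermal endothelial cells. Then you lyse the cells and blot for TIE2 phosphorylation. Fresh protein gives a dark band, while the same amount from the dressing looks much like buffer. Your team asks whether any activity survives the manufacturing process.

Think about where the receptor was before you lysed those cells. In a sheet, angiopoietins activate TIE2 where neighbors meet. If processing left smaller oligomers, they might activate only scattered spots there. When a fraction f of baseline signal rises k-fold, the whole changes by 1 + f(k − 1). Quadruple a tenth of the signal and you get just 1.3-fold. Your dark control band doesn't show that you could detect that.

So keep the cells intact. Treat confluent coverslips for an hour with released protein, titrated around a few hundred nanograms per milliliter. Alongside, run blank dressing extract, angiopoietin-1 and angiopoietin-2. Fix them, label total TIE2 and phospho-Tyr992, and photograph everything at the same unsaturated settings. With the phospho channel off, mark several hundred randomly chosen contacts per treatment.

Now comes the part to remember. Inside each contact, subtract background and divide phospho by total, because merely gathering receptor also brightens a junction. A reproducible increase over the blank, across at least three experiments, means some activity survived. The evidence behind this approach is narrow, mostly overexpressing umbilical vein cells, so check that soluble TIE2 abolishes your response.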